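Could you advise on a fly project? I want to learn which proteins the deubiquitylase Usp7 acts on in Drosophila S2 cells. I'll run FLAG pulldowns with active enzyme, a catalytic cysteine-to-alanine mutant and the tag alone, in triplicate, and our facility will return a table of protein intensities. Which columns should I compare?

Those intensities come from proteins that stay bound through washing, and an inactivating mutation can remove a partner. In human U2OS cells, overexpressed UCHL3 captures its in vitro substrate Ku80, while the C95A mutant doesn't, so insisting on mutant enrichment would miss it. Whether fly Usp7 behaves similarly is an open question, but allow for it.

Compare each bait with the FLAG control, initially at twofold enrichment and a 5% false discovery rate. Take hits from either comparison into a separate deubiquitylation assay, including those absent from the mutant.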